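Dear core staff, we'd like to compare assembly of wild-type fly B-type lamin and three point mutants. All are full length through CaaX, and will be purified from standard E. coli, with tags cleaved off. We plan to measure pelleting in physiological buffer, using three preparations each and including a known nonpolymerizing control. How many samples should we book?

Tag-driven clumping is the common concern, but your tags will be gone. What could change the count is a second way of producing the signal, since that can make a damaged mechanism seem sound.

In animal cells, CaaX receives a farnesyl anchor that can hold a poorly assembling lamin at the nuclear envelope. Both rim localization and photobleaching recovery can then look normal, so wild type and every mutant need testing with and without farnesylation.

That requires the lipid to be attached and a membrane to receive it. Standard E. coli has no protein farnesyltransferase, and your buffer contains no membranes. Your proteins are already anchor-free, so a second set would add nothing.

Book fifteen samples, covering five proteins in triplicate. Incubate each at 0.1 mg/ml for an hour, spin at 12,000 g for 20 minutes, and compare each mutant's soluble fraction with wild type and the nonpolymerizing control.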